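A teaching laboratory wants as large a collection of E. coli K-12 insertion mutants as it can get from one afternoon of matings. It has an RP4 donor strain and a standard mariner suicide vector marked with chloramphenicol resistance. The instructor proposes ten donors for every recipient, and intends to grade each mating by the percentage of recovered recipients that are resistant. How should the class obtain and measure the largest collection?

The mutant count from a mating is the number of recoverable recipients multiplied by the fraction edited, and adding RP4 donors can sharply reduce the first of these.

**1. What is wrong with the instructor's proposal?**

The transfer machinery harms recipients that have no entry exclusion, the natural barrier to repeated mating. This is lethal zygosis. Natural RP4 provides the barrier through trbK, whereas the class's vector does not. A 10:1 mixture therefore leaves far fewer colony-forming E. coli than a 1:1 mixture, and may leave fewer mutants. Death is the likely fate of these cells, although arrest has not been ruled out for all of them. A percentage of survivors conceals the loss.

**2. How should the vector and mating be prepared?**

Insert trbK within the transposon. Drive it with the constitutive promoter BBa_J23108, and design its ribosome-binding site for 50,000 arbitrary units in the De Novo DNA calculator. Mate on LB agar at 30°C for 5 hours. As these conditions are new to the class, run both vectors at 1:1 and 10:1, plus recipients without donors, keeping recipient input and time identical. Counterselect donors, and plate with and without chloramphenicol to count edited and total recipients.

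**3. What should the class expect, and how should it choose?**

At 10:1, trbK gives around thirtyfold more edited cells, even though they are a smaller fraction of survivors. Rank matings by edited cells recovered, and measure the final collection by unique insertions, because colonies may be siblings. If both vectors do poorly, crowding, failed protection and failed delivery all remain possible, so try fewer donors and check delivery, trbK expression and recipient defences. If both do equally well, keep the original, since integrated trbK could affect fitness or hinder later RP4 matings. If trbK raises the count, build the collection with it at the best ratio.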